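Similar survival in resting and dividing cultures can suggest that rest offers little protection from stress. Yet stress sends many of the dividing cells into rest, and their improved survival is credited to the group they started in. Following individual cells exposes the mixture.

An unchanged total of the active signalling protein Rho can be just as deceptive. In vessel-lining cells, the regulator DLC1 shuts down its activation at the underside, while activity elsewhere keeps the total high. Both readings assume that everything counted together behaves alike.

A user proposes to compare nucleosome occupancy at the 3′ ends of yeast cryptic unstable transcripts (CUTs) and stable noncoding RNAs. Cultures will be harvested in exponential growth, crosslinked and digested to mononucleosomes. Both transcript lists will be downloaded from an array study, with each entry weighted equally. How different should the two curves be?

Here too, a group's name is standing in for its members' behaviour. If one group harbours members resembling the other, the contrast shrinks. Doubtful CUTs are like the resting cells counted as dividing, and the catalogue mean is like total Rho.

Expect a mild CUT dip that makes the classes look too similar. Stable transcripts have 3′ depletion, and the unconfirmed fifth of array CUTs supplies most of this dip, probably through misclassification.

We ask users to retest each entry for the defining property, accumulation without Rrp6. Supply replicated, strand-specific RNA-seq from matched wild-type and rrp6Δ cells. After depth normalisation, look for (mutant + 1)/(wild type + 1) to stay around two or higher. Low coverage leaves an entry undecided. Plot confirmed and unconfirmed entries separately beside the stable RNAs, and make your comparison with the confirmed set.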